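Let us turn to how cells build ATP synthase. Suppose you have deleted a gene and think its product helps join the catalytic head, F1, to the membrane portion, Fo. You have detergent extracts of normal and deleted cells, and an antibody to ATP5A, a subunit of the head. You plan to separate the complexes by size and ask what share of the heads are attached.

Your most important decision is what gives those complexes their charge. The familiar choice, blue-native PAGE, uses Coomassie G-250, and that dye can take the head off a finished enzyme. Can your antibody tell a head that fell off from one that was never attached? It cannot, so assembly looks worse than it is. You could try every detergent on the shelf, and the dye would still be in every lane.

Choose high-resolution clear-native PAGE from the outset. Leave out all Coomassie, mark your samples with Ponceau S, and let micelles do the charging, using 0.05% sodium deoxycholate with 0.02% dodecyl maltoside in the cathode buffer. Run cold, keep the front on the gel, and blot. Whole enzyme sits near 610 kilodaltons and loose heads near 390. Divide the whole-enzyme signal by all the ATP5A in that lane, and you have an approximate assembled fraction.

How large is the dye's effect? We have only qualitative evidence of partial splitting in some samples, so I cannot give you a correction factor. Try one extract both ways, and distrust heads that turn up only with Coomassie.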